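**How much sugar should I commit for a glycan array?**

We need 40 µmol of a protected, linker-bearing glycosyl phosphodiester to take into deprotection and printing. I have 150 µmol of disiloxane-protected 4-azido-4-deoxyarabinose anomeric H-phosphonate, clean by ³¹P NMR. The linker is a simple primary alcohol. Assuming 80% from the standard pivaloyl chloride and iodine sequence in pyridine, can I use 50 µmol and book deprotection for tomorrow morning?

**Best answer**

Change the solvent before budgeting. Pyridine can substitute for the activated phosphorus group on this reactive sugar, making an N-glycosyl pyridinium salt a major by-product. Use the more hindered 2,6-lutidine everywhere, including the iodine solution.

Even then, expect only about 40%. You need 40 ÷ 0.40 = **100 µmol**, and I would use 120 for margin. The evidence behind that estimate is narrow, so test your linker with some of the remainder first.

Stir the thoroughly dried salt with 4–5 equivalents of linker in dry lutidine (1–2.4 mL per 100 µmol) for ten minutes, then drip in 4.5 equivalents of pivaloyl chloride. Allow about 22 hours at room temperature, tracking it by ³¹P NMR. Stop at completion, or the disiloxane will start opening. Treat with 1.5 equivalents of iodine in 50:1 lutidine/water for an hour at 0 °C, quench with buffered thiosulfate, extract, and purify on silica with triethylamine in the eluent.

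Book deprotection about three days after starting, since the column may need repeating.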